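A hasty reader concludes that small meals satisfy rats unusually well, because the wait afterwards is long per gram eaten. But dividing by grams assumes no baseline wait and no leftover food in the gut. Both get credited to the meal.

Likewise, isotope "constants" fitted to microbial nitrogen conversion can drift with how strongly the water is labelled, probably because they absorb oxygen exchange that the model misses. In each case, the estimate pays for an untested assumption.

**Worked case**

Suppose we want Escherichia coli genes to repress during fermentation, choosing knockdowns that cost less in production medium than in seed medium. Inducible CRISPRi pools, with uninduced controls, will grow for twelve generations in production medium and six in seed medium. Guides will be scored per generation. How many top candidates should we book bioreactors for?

Generations here correspond to grams, and the medium effect to the drifting constant: it probably collects whatever strict proportionality misses. A guide levelling off at a log2 fold change of −6 scores −1 in seed medium and −0.5 in production, a wholly false bargain. Knockdown lag would instead conceal bargains.

Book after checking. Plot the two screens' log2 fold changes against each other, looking for a straight line of slope two. If it bends, we have no equivalent of a gut-emptying model, and must use the library's own trend. Add culture generations to each guide's log2 fold change to estimate strain doublings. Align these across induced samples by cyclic LOESS, convert them back to counts, and test the interaction. Reserve reactors for candidates that survive and are confirmed by individual growth curves.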